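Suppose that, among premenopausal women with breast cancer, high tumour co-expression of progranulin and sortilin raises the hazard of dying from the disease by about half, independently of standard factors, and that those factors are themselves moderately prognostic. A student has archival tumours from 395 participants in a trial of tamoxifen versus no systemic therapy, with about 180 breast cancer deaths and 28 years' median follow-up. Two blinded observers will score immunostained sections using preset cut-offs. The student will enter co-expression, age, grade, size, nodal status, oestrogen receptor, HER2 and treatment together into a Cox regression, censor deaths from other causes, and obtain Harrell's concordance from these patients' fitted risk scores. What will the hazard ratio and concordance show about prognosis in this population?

Let's start with what happens to the tissue. Formalin masks epitopes, storage weakens them, and heat retrieval recovers them unevenly. Endogenous peroxidase or biotin can add background, depending on the detection system, and heavy haematoxylin can hide faint staining. Could these distort our marker? To create an association, they would have to track outcome beyond grade and size, which is unlikely with blinded scoring and preset cut-offs. With fresh sections and ordinary staining controls, we expect at most some dilution towards a hazard ratio of one. Adjuvant tamoxifen came after surgery, so it cannot have altered the specimens.

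Next, we are testing the model on the patients who trained it, so could we be rewarding noise? We have about 180 events for roughly ten coefficients, or 18 each, with no variable selection or search for cut-offs. The optimism in concordance should be roughly 0.01 to 0.02. We would need something nearer 0.05 to 0.10 to change our view of the model, and a bootstrap can readily quantify the small correction.

We should also consider deaths from other causes over 28 years. Censoring them is appropriate for the cause-specific hazard we want. We would need a competing-risks calculation only to quote absolute probabilities of dying from breast cancer.

So we expect an adjusted hazard ratio near 1.5. If a quarter to a third of tumours co-express, the 95% interval would be roughly 1.1 to 2.1, making significance more likely than not, though not assured. That supports independent prognostic value, averaged over follow-up. Concordance should be roughly 0.65 to 0.70, meaning that the model correctly ranks about two thirds of comparable patient pairs, and it should be only slightly lower in similar new patients. That moderate discrimination belongs to the whole model, with co-expression probably adding only a little to the standard factors.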